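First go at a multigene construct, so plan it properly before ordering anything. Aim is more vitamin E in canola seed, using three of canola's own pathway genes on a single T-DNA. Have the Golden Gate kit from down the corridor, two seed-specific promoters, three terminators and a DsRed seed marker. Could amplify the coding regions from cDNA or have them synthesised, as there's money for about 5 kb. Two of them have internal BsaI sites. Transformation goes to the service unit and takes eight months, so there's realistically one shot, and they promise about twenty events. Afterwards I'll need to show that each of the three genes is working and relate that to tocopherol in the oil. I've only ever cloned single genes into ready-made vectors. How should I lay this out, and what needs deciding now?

Synthesise all three, which should fit within 5 kb. Remove BsaI and your kit's other enzyme sites, retain transit peptides, and recode enough to distinguish each transgene from canola's native copies. Design those qPCR primers now.

I'd choose HPPD and VTE2 for total tocopherol, plus VTE4 for conversion to alpha. Arrange them head to tail with different terminators, using the repeated promoter on the outer two. Put DsRed, with its own promoter and terminator, by the left border to flag complete transfer.

Confirm the unit's vector and selection requirements before ordering, and sequence the whole plasmid. If time allows, test it in Arabidopsis seed first.

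Keep all twenty events and check copy number. Measure transcripts at mid seed fill and mature oil tocopherols by fluorescence HPLC, against non-red siblings.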